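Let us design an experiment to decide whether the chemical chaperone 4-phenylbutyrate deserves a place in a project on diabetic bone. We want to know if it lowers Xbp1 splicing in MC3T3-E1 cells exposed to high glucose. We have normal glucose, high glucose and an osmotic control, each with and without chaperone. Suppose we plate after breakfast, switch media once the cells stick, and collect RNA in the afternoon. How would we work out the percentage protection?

First, move the plating back so that the cells have a full day before they meet either high glucose or chaperone. Simply passaging MC3T3-E1 cells makes them splice a substantial share of their Xbp1 as they reattach and spread, and leaving out trypsin does not prevent it. That splicing peaks at about 6 hours and is back to baseline by 24.

Think about what this does to your percentage. Its denominator is the rise caused by glucose, yet your afternoon controls are already raised, leaving less room for that rise. And if the chaperone lowered the signal, you could not tell whether it had acted on splicing from glucose or from replating. Can you subtract the background? Only by assuming that the two responses add, and we don't know that they do.

So put every group on the same plastic, wait 24 hours, treat, and harvest together. Confirm that high glucose raises the spliced fraction above its controls. If it does, divide the drop with chaperone by that rise, multiply by 100, and use that figure to judge the compound.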